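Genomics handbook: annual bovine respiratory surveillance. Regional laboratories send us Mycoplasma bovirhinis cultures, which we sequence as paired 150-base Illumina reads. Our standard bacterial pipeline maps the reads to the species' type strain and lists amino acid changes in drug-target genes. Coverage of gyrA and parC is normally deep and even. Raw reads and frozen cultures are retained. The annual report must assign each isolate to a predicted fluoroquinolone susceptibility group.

A variant table is built only from reads that align to the reference. Many M. bovirhinis isolates carry parC′, a homolog about 76% identical to ParC as a protein, usually alongside ordinary parC. Its reads tend to go unmapped or be filtered out, leaving a convincing wild-type parC call. Where parC′ is common, ignoring it can hide about half of the isolates with a ParC-type substitution.

1. Sequence cloned, species-confirmed cultures, because mixtures can unite mutations from different strains.

2. Assemble every isolate de novo and search it with ParC using tblastn and genetic code 4. This step matters most, because it recovers what mapping discards. Retain divergent hits and distinguish them from GyrA. Expect at least 95% identity within each ParC type.

3. Inspect GyrA codons 70–90 and codons 67–87 of each ParC homolog separately. Use E. coli numbering so that positions are comparable.

4. Resolve missing or broken genes with separate gyrA, parC and parC′ PCRs, because assembly gaps can mimic absence. Aim for 450–550 bp, with primer 3′ ends on flanking differences between homologs. Verify the primers on an isolate carrying both, and sequence the products, since parC′ primers can also amplify M. verecundum. One absent homolog is plausible with working controls, but finding neither invalidates the result.

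5. Report low susceptibility for a GyrA Ser83 substitution plus a Ser80 substitution in ParC, ParC′ or both, because GyrA changes alone separate isolates poorly. Report higher susceptibility only if all ParC homologs present are wild type. Other combinations need a measured minimum inhibitory concentration (MIC).

6. Measure enrofloxacin MICs on a subset, including predicted susceptible isolates and those with Ser80 altered only in ParC′, because the rule rests on association in Japanese isolates. The groups can overlap near 2–4 µg/mL on agar. Search again for a missed copy whenever a high MIC is unexplained.

7. Label the calls as MIC groups, because clinical breakpoints are not established and genotype does not predict cure.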